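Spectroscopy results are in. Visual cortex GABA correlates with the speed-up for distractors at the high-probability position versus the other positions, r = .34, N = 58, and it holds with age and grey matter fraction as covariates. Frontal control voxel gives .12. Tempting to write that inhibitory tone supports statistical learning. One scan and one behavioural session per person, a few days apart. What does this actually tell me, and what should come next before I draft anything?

You have a modest association (95% CI roughly .09 to .55), which doesn't yet show that inhibitory tone supports learning. Nor is it demonstrably regional, since .34 and .12 are unlikely to differ significantly.

Before drafting, I would do the following:

- Check the scatterplot, then the correlation and the speed-up's split-half reliability with and without bivariate outliers, since a few people can drive both.
- Adjust for capture (other-position minus distractor-absent RT), estimated from separate trials. More distractible people have more to suppress, so GABA could be tracking distractibility.
- Remove distractor-location repeats and adjust for overall RT.
- Check linewidth, fit error and water versus creatine referencing.
- Compare the voxels directly with Steiger's test.

If it survives, write that visual cortex GABA is associated with learned distractor suppression, giving raw and adjusted correlations. For a stronger claim, preregister a replication with about 120 people, two behavioural sessions and an equal-probability phase to test persistence.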